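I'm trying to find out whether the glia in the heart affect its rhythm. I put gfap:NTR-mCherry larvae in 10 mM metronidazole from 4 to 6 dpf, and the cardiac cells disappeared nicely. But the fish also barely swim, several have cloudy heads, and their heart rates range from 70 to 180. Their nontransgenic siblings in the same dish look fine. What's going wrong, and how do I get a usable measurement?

You are most likely ablating glia throughout the nervous system. The gfap promoter is strongly expressed in radial glia of the brain and spinal cord, and cloudy heads with poor swimming suggest extensive brain cell death. The healthy siblings argue against ordinary drug toxicity. Your heart rates could therefore reflect lost autonomic control or dying fish as easily as lost cardiac glia. To confirm, look at the brain for fragmented mCherry cells and acridine orange staining.

I would inject the metronidazole into the caudal vein instead. It drains to the heart, so this can deplete cardiac glia selectively, probably because they meet the drug before it is diluted. Inject drug or vehicle during 3 to 5 dpf and record at 6 dpf. Pilot the dose and single versus daily injections, choosing the lowest exposure that depletes the heart. Compare mCherry against vehicle in the heart and retina, a convenient off-target check, and reduce the dose if both fall. Partial loss elsewhere is still possible, so inspect the brain and spinal cord too.

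If you cannot inject, try a gentler bath of 2.5, 5 and 10 mM for 12 or 24 hours, wash out, and record a few hours later. Look for a condition where the cardiac cells are gone but the heads are clear and touch responses are normal. There may be no such window, since a bath exposes both populations.

To confirm the phenotype, laser ablate the mCherry cells in the heart, ideally with a two-photon microscope. Briefly stopping the heart with BDM makes targeting easier. Give controls the same handling with shots to neighbouring unlabelled tissue, then confirm cell loss and record the next day. Without a laser, explant hearts after a short treatment and compare their spontaneous beating. That removes ongoing brain input, though not earlier damage. Longer term, an intersectional Cre/lox driver could restrict the ablation.

Recording conditions may be adding scatter too. Hold the stage at 28°C, mount in low-melt agarose without tricaine, which slows the heart, and allow ten minutes to settle. Film for 60 seconds at 100 frames per second or more, in about 15 to 20 fish per group across three clutches. Include vehicle-treated transgenics and drug-treated nontransgenics, and set health exclusions beforehand.

Measure beat intervals in the atrium and ventricle separately. A ventricular rate of 70 could be 2:1 block with a nearly normal atrial rate, which you can check in any movies you already have.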